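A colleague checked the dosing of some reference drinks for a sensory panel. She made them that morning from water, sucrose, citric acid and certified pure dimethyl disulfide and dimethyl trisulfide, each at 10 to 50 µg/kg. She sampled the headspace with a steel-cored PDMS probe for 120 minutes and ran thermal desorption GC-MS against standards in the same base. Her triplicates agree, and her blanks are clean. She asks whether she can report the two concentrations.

Yes, her approach suits these drinks. A steel-cored probe becomes a concern when the sample contains methanethiol. The probe can miss that compound entirely and may give inflated polysulfide peaks, possibly because the thiol oxidizes on steel. That explanation is unproven, and laboratories differ in what they find, so anyone with thiol-bearing samples should check by spiking methanethiol alone and watching the polysulfides.

Her recipe, however, contains no thiol and no fruit that could supply one. There is no methanethiol to miss or convert, and both of her targets are stable sulfides. For that job, a PDMS probe exposed for 120 minutes is adequate and often more repeatable than a more elaborate sampler.

She should read each concentration from her matrix calibration and report the mean and spread of the triplicates. As usual, she can estimate the quantitation limit as 10σ/S, where σ is the standard deviation of the lowest standard's response and S is the slope. Results above that limit and within the calibrated range can go to the panel.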